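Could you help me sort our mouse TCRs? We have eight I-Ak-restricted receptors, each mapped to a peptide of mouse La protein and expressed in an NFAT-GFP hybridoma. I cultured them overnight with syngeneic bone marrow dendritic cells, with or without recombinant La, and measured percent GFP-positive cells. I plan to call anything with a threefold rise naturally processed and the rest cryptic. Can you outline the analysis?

That cutoff could label a readily presented epitope as cryptic. Mouse dendritic cells make La and may already display its peptides, so a true autoreactive hybridoma can fire in the no-protein well and barely rise with loading.

1. Add anti-I-Ak or its isotype, each at 10 µg/mL, to both loaded and unloaded dendritic cells. The unloaded pair matters most.
2. Repeat with syngeneic blood mononuclear cells, confirming with cognate peptide that they can present. Weaker presenters may leave room to see dependence on added La.
3. Include hybridoma alone to detect tonic activity, and use an irrelevant TCR and replicate variation to set thresholds.
4. For each presenter, calculate loaded minus unloaded, and unloaded with isotype minus unloaded with blockade.

A blockable loading gain supports processing of added La. A high, blockable baseline suggests endogenous presentation, so keep that receptor and judge loading on the quieter cells.

How often this happens in mice is uncertain. Blockade shows only MHC dependence, so knock down La in the presenters before naming it as the source.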